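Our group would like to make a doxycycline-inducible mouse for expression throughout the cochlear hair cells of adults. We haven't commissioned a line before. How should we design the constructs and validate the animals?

I'd combine Myo15-Cre, an existing Rosa26 lox-stop-lox rtTA line (preferably CAG-rtTA3) and a new responder. Avoid driving rtTA from the standard Myo7a promoter. It follows a single isoform that favors inner hair cells, so it is likely to miss basal outer hair cells even though they stain for MYO7A.

1. Commission a single-copy TRE3G-cDNA-2A-reporter-polyA knock-in at TIGRE, testing the construct in cells first. Col1a1 is an alternative, but can silence in adult tissues.

2. Verify junctions and copy number, and use a Cdh23-corrected background to avoid early hearing loss.

3. Give adults 625 mg/kg doxycycline chow for two weeks, then count expressing inner and outer hair cells separately in every turn.

4. Include no-doxycycline and no-rtTA controls, checking leak, washout, ABRs and DPOAEs.

Allow a year or more. Pilot the driver with an existing TRE reporter before commissioning, since adult cochlear induction can be patchy. If reversibility is unnecessary, tamoxifen-inducible Cre is simpler.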